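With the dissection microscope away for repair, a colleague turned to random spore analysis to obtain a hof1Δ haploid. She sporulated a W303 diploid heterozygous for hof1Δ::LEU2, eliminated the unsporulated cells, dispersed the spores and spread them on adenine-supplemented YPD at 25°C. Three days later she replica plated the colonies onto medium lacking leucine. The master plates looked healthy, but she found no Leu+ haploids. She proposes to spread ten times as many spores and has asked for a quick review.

Random spore counts arise from two successive filters. A spore must first form a colony on the master plate, and only then can its marker be scored. A genotype that dies at the first stage leaves no trace, because a spread plate has no empty grid positions to reveal the loss.

That is the likely explanation here. W303 hof1Δ spores are inviable on YPD at 25°C, with or without added adenine, although most can grow on synthetic glucose medium at that temperature. Spreading more on YPD would mainly improve her chances of finding a stray diploid or a suppressed mutant. She should change the medium on which the spores germinate.

1. She should prepare plates containing, in each litre, 20 g agar, 20 g glucose, 6.7 g yeast nitrogen base with ammonium sulfate and a complete supplement mix that supplies leucine, uracil, histidine, tryptophan and adenine. Both genotypes must be able to grow.
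2. She should spread the spores thinly and directly on these plates, so that large colonies cannot overrun small ones.
3. The plates belong at 25°C or slightly below for around four to seven days, depending on growth. Scoring on day three could miss the slower mutants.
4. She should test colonies of all sizes on synthetic leucine dropout plates at 25°C, confirm that candidates are haploid, and divide the Leu+ count by the Leu− count. The expected value is about one.
5. If it is much lower, she should plate one spore preparation on both media, at 25°C and at a lower temperature, and keep the combination with the best ratio.
6. She should freeze several ordinary small mutants without delay, since unusually robust ones may have adapted or acquired suppressors.

All subsequent patches, mating tests and stock cultures also need synthetic medium at 25°C. Rich medium damages the established haploids, so returning them to YPD could undo the recovery.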